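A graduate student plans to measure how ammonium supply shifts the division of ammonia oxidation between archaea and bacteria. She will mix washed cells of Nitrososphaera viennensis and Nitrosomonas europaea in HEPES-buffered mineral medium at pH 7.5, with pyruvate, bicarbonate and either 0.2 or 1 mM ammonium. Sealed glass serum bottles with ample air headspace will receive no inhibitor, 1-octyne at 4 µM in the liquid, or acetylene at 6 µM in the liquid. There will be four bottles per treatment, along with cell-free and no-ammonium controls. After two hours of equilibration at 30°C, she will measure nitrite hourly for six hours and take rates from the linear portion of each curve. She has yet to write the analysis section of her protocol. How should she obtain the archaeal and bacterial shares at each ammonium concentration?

Both organisms turn ammonia into nitrite, so the product alone cannot tell us which did the work. The separation comes from the inhibitors. Acetylene inactivates ammonia monooxygenase in both, whereas a low concentration of octyne inactivates the bacterial enzyme and largely spares the archaeal one.

Before subtracting anything, we should ask whether that selectivity will hold here. Octyne can inhibit archaea at higher concentrations, but 4 µM is low enough that N. viennensis should be little affected, while N. europaea should be shut down. The dose is specified in the liquid, the bottles are sealed glass, and there is no soil to absorb the inhibitor. Two hours of equilibration should also allow inactivation before measurements begin.

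Could stopping the bacteria make the archaea work faster, by leaving them more ammonium? That would inflate the archaeal share, but even 0.2 mM should nearly saturate this archaeon, and using the linear portion avoids any late depletion. The headspace supplies oxygen, HEPES limits acidification, and pyruvate removes peroxide, so the archaea should not depend on active bacteria for protection. Finally, nitrite would be a poor measure if something consumed much of it, but this mixture contains no nitrite oxidizers. The cell-free and no-ammonium bottles will reveal background production.

She can therefore use the usual subtraction with good confidence. At each ammonium concentration, she should fit a nitrite slope for every bottle and average the four slopes in each treatment. The total rate is the uninhibited rate minus the acetylene rate. The archaeal rate is the octyne rate minus the acetylene rate, and the bacterial rate is the uninhibited rate minus the octyne rate. Dividing each by the total gives the two shares, which she can compare between 0.2 and 1 mM with uncertainty carried through from the variation among bottles.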